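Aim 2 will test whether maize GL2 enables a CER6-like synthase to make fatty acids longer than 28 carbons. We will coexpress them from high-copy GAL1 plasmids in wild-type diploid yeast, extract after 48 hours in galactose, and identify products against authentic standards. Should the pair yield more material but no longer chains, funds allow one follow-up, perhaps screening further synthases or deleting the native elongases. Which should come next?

Both fallbacks replace biological parts while carrying over the same culture protocol. When a search holds one thing constant, any restriction that comes from that thing follows it through every trial. The accumulating negatives then look like independent evidence, although they may all have one source.

The constant in this aim is two days of galactose induction. More product with an unchanged endpoint of 28:0 is just what competent maize pairs give under it, so the applicants could abandon a good synthase, or decide that GL2 controls abundance alone. Deletions offer no assured escape. Haploids lacking ELO3 can fail to show extension even under otherwise favourable conditions, although ploidy may contribute to that.

I would spend the follow-up on the expression regime, which can turn an apparent effect on amount into a visible effect on length. Maize pairs that halt at 28:0 under GAL1 go on to 30:0 when expressed from the constitutive GPD promoter in selective glucose medium for 72 hours at 30°C. The responsible variable hasn't been identified, so promoter, carbon source and duration should move together. Better still, make this the primary experiment. Retain the synthase and the intact diploid, require the longer product to be absent with empty vector and with each gene singly, and confirm it in a second diploid. Any interim report of the GAL1 result should list promoter, medium, time and host, and say that these conditions may conceal extension.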